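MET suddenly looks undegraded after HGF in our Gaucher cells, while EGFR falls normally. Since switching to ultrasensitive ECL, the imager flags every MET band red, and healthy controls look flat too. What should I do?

Your MET bands are almost certainly saturated. The red flag means the pixels have hit the detector's limit, so different amounts look identical, which explains why the healthy controls went flat too. EGFR is presumably still within range. These exposures can't tell you anything about MET degradation in Gaucher cells.

Check whether the imager saved shorter, unflagged exposures. Otherwise, wash the membranes in TBST, apply your previous ECL and take an exposure series from about one second, with minimal binning. Reprobe if the signal has faded. Adjusting the contrast on saturated files won't recover the data.

If the bands still saturate or have hollow centres, rerun leftover lysate at 5 to 10 µg. If you must keep the ultrasensitive substrate, dilute the secondary to around 1:100,000, following its datasheet. Include a twofold dilution series of time-zero lysate to confirm linearity, and quantify the mature 145 kDa band separately from the 170 kDa precursor, which HGF does not downregulate.

Healthy controls should then show MET loss again, and you can compare the Gaucher cells with them. Only if controls remain flat in the linear range would I repeat the stimulation with fresh HGF.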